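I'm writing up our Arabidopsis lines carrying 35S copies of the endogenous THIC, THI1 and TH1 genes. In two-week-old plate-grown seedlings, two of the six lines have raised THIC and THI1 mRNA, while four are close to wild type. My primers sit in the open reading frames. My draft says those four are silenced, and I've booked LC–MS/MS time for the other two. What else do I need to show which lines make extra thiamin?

Book all six. Your four unremarkable lines could contain upwards of ten times the wild-type free thiamin. Open-reading-frame primers pool endogenous and introduced transcripts, and multigene plants seem to cut back their endogenous share. Even normal THI1 is no proof of silencing, since it can drop despite lacking the riboswitch that regulates THIC.

For now, write: "Total transcripts were near wild type in four lines. Their transgenes may be active and their thiamin substantially elevated, pending measurement."

Next, sow fresh plates and take RNA and metabolite samples together at a set hour. Target a transcribed sequence peculiar to each transgene, verify that wild type is negative, and calibrate against your weakest confirmed overexpressor. The compensation has only been inferred, so assay native-only untranslated regions before claiming it.

Ask the facility for separate values for free thiamin, its monophosphate and its pyrophosphate. Their molar sum should agree with thiamin after phosphatase treatment. Present that total beside free thiamin, and reserve "probably silenced" for lines with neither transgene RNA nor altered metabolites.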